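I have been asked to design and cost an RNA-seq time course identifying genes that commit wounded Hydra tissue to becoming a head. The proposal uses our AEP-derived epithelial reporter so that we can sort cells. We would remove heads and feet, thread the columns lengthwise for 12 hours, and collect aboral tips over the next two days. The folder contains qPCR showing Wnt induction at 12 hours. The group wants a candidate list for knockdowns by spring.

My candidate list will mean little unless the sampled tissue would really have become a head, and I see two reasons to doubt that.

The larger is the background. After transverse impalement, Basel, 105 and AEP all turn up Wnt genes, yet only the first two make ectopic heads. That qPCR therefore tells me only that the animals were responding to injury. I could spend the budget sequencing wound healing.

The proposal also leaves the regenerating oral end attached, which suppresses aboral heads even in responsive animals. I need to remove the oral half once threading ends.

I will pilot that corrected procedure in Basel, our reporter and its parental stock, counting ectopic tentacles on day four. AEP failure with lengthwise wounds is only an extrapolation, so it deserves a direct check. Transversely impaled Basel without heads or feet will be my positive control, and intact impaled animals my negative. If only Basel responds, I will give up sorting, dissect Basel tips, and use the pilot frequency to set sample sizes.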